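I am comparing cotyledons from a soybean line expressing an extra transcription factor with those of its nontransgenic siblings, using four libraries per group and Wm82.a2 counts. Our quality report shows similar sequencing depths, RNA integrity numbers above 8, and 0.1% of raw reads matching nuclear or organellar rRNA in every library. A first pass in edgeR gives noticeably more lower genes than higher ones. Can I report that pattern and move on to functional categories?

Yes, the standard analysis suits these data. A lopsided Wm82.a2 list can mislead when one group contains more residual rRNA, because dozens of ribosomal DNA segments annotated as genes then shift together. Your libraries all have the same very low fraction, 0.1%, so there is no rRNA difference to produce that shift.

1. Confirm that your first pass removed weakly expressed genes with filterByExpr and applied TMM normalization to gene-level counts.
2. Look at the sample ordination for outliers, and fit genotype along with any blocking factor in your design.
3. Apply the thresholds you chose beforehand, such as a false discovery rate of 0.05 and a twofold change. Report the number of loci in each direction.
4. Test the higher and lower lists separately for functional enrichment, using all tested genes as the background.

You can describe the excess of lower genes as an expression difference between this line and its siblings. Showing that the transcription factor represses any of them directly would take further evidence, such as binding data.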